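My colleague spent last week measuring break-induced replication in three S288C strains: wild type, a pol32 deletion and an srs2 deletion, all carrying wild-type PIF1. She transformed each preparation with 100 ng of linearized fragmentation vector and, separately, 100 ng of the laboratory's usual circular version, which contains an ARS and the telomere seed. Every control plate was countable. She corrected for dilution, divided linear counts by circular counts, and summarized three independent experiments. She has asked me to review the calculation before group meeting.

Her calculation is appropriate, and she can present it as it is.

The point worth checking in this assay is whether the circle reports competence equally well in every genotype. A circle carrying a telomere seed can fail to transform pif1-m2 cells, which are deficient in nuclear Pif1, even though it requires no repair. That makes the ratio undefined or misleadingly high. A comparison involving that allele calls for a seed-free control in every strain.

All of her strains have normal PIF1, however. This kind of circle works in wild type, pol32 and srs2, and her own control plates give no sign of trouble. She has no reason to replace it or repeat the transformations.

She should keep efficiency as dilution-corrected linear colonies divided by dilution-corrected circular colonies from the same preparation. To express each mutant's result, she can divide its efficiency by the wild-type value from the same experiment and show all three replicates. Because she used one control plasmid throughout, the values are directly comparable.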